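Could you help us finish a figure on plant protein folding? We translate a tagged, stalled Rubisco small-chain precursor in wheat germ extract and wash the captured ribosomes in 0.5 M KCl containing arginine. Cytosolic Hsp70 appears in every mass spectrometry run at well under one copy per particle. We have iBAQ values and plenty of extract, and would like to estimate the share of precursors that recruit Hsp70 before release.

A quick conversion to percent recruitment could count binding that your purification created. High salt with arginine can detach the 40S while the precursor stays on the 60S, exposing ribosomal segments that Hsp70 may grasp. This explanation rests on narrow evidence from human ribosomes, so test it in wheat as follows.

1. Normalize all iBAQ values to the average 60S protein. Look for precursor near one, and see whether 40S proteins are depleted and the free-60S binder eIF6 is present.
2. Prepare shorter and longer chains the same way, including a folded control. Precursor binding should generally change as sites appear or become buried.
3. Give most effort to mapping contacts. Move the particles into HEPES, 100 mM KCl and magnesium without arginine, and add 1 mM DSBU for an hour at 25 °C. Include all ribosomal proteins, recovered factors and precursor in the search.
4. Verify that the precursor gives crosslinks of its own.

Claim recruitment if Hsp70 varies with length and links to the precursor. If it is unchanging and contacts only ribosomal proteins, label it probable ribosome-associated background.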